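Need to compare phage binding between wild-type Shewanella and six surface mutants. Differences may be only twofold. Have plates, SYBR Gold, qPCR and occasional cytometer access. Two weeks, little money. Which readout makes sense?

I'd measure the loss of free phage by plaque assay. It's cheap, and a short time course can resolve twofold differences in adsorption rate.

Wash log-phase cells, match them at about 10^8 CFU/mL and add phage at 10^5 PFU/mL. Sample at 0, 3, 6, 10 and 15 minutes, staying within the latent period. Dilute each sample immediately 100-fold into cold buffer, spin out the cells and plate the supernatant in duplicate on wild type, aiming for 100 to 200 plaques. Include a cell-free control.

The rate constant is the negative slope of ln(free phage) against time, divided by cell density. Check that density by plating, since surface mutations can alter cells per OD unit, and look for clumping.

Spend the first few days adjusting cell density until wild type removes about 80% by the last sample, because near-complete binding hides differences. Then run all seven strains on four separate days, staggering the starts, and compare each mutant with that day's wild type.

If plaques are hard to count, use qPCR on DNase-treated supernatants, though twofold is only one cycle. I'd save SYBR Gold and cytometry for asking whether only some cells bind, as dye transfer and limited access make small differences harder to trust.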